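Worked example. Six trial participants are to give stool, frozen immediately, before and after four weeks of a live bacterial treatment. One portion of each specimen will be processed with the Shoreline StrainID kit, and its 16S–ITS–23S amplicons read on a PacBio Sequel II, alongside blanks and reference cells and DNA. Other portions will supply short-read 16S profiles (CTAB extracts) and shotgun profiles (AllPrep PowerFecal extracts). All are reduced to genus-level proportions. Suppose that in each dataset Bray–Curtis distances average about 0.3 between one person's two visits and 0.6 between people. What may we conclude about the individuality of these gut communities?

Bray–Curtis distance runs from 0 for identical proportions to 1 for communities with no genera in common. Here, two specimens from one person share about 70% of their genus-level composition, while specimens from different people share about 40%.

The three workflows extract DNA differently, so we should consider whether unequal recovery could distort this comparison. A method that lyses tough Gram-positive cells poorly will underrepresent them, and one specimen can give noticeably different profiles with different kits. That would matter if one participant's CTAB profile were compared with another's PowerFecal profile, or if the method changed between visits. However, the distances are calculated within each dataset, where every specimen receives the same treatment. A shared bias can stretch or compress particular distances, but it has no way of pairing up one person's visits unless those specimens really are alike. Nor has it hidden the differences between people, since the same twofold gap appears with all three workflows. Agreement across different extractions and sequencing approaches strengthens the result.

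The within-person distance of 0.3 includes ordinary fluctuation, sampling and measurement noise, and any effect of the treatment. Even together, these leave a person's second specimen much closer, on average, to their first than to somebody else's.

We may conclude that these six participants have individually distinctive gut communities at the genus level, and that this individuality persists across four weeks of live bacterial treatment. On average, people differ from one another about twice as much as they differ from themselves between visits, whichever of the three methods is used.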